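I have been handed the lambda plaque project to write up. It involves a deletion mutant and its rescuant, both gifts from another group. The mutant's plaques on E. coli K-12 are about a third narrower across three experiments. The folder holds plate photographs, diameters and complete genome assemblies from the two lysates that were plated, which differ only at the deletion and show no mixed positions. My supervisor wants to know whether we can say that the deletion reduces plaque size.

Phage stocks pick up mutations as they are passaged, and every plaque purification fixes whatever the founding particle happened to carry. A donated rescuant can therefore have the right allele and still differ from its mutant in many other genes. That would worry me if all I had were a PCR across the locus, since three experiments would just reproduce any background effect three times.

But the folder already answers this. The assemblies cover both genomes completely, and they come from the very lysates that went onto the plates, so no later passage separates the sequence from the measurement. Only the deletion distinguishes them, and neither looks mixed. Sequencing again or rebuilding the pair would tell me nothing new.

I will do the ordinary analysis. I will average the diameters for each phage within each experiment, take the three paired differences and report their mean with a confidence interval. If that supports the reduction, I will write that the deletion reduces plaque size. Before crediting a particular protein, I will check whether the deletion touches an overlapping or neighbouring gene.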